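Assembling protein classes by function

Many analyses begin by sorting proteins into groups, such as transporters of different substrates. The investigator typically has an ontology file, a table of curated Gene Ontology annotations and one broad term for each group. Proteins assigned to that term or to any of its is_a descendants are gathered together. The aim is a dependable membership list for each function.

Such a list is only as reliable as the links between its terms, which annotation evidence codes do not assess. The 2025-03-16 release illustrates the danger by classing glutamate-gated ion channels (GO:0004970) among amino acid transporters (GO:0015171). Accurately annotated receptors thereby become "transporters" of a molecule they only bind. Before gathering proteins, test the definition of each contributing descendant against the meaning of the class. Where one fails, locate the erroneous link and remove the branch below it. Then match direct annotations to the remaining terms. If all the definitions fit, nothing needs removing.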